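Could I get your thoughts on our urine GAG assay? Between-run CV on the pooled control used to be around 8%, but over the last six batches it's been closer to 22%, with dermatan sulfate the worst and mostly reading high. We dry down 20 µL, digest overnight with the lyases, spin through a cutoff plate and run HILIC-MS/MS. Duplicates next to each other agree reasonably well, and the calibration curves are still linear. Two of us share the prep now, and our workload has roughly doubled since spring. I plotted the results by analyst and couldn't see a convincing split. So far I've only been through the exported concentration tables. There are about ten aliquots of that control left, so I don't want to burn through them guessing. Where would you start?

Start with the raw chromatograms from three good and three bad batches, which costs no control. My best bet is a calibration shift from aging or repeatedly thawed standards, since weak calibrators stay linear while making everything else read high.

- If calibrator response ratios fell while the control's held, compare fresh and current standards.
- If internal standard areas fell mainly in urine, suspect suppression from heavier use, and clean the column and source.
- If the dermatan peak has shoulders or shifting integration, restore its separation from neighboring isomers. Calcium from buffer and urine passes through cutoff plates and may degrade separation on amide columns. If yours is amide, ensure EDTA goes in after digestion, exceeding calcium plus magnesium, and track resolution.
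- If changes track enzyme lot or incubation time, compare fresh and current lyase. Underdigested polymer calibrators also inflate results.

Make a large urine pool for troubleshooting, then spend two control aliquots confirming the fix. Meanwhile, hold affected results and review those already reported.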